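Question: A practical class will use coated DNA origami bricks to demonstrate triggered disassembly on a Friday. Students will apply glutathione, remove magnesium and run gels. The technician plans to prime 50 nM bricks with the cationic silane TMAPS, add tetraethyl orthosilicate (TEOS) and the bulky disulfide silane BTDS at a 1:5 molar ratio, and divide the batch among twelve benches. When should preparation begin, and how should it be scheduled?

Model answer: The timetable depends on a step in which two reagents of unequal reactivity build one layer. In such a step, the proportions supplied need not be the proportions deposited. The more reactive reagent may finish a protective layer while most of the other is still unreacted.

TEOS probably behaves this way beside BTDS. The bricks could seem ready, being well protected, yet be held by silica that has no cleavable links. Students would wrongly conclude that reduction cannot trigger disassembly. This failure can occur on origami crystals, but laboratories do not all agree, so the schedule must include a test on bricks.

Because TEOS can govern the coat even as the lesser ingredient, the technician should use BTDS in its place and budget for slow growth. The 15-fold excess and six hours that suit TEOS will not do.

Begin on Thursday of the preceding week. Add a sixfold excess of TMAPS over nucleobases, then undiluted BTDS at 125-fold excess, and rotate for four days. On Monday, incubate aliquots for three hours with or without fresh 10 mM glutathione, wash, and give them at least three hours in magnesium-free Tris-acetate-EDTA, alongside bare and TEOS-coated controls. Run the gel on Tuesday, and distribute the batch if only bare and reduced BTDS bricks have fallen apart.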